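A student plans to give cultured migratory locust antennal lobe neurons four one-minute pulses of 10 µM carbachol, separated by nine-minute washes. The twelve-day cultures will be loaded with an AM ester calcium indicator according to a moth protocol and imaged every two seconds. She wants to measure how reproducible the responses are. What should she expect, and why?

Breakdown of the agonist by surface acetylcholinesterase is the obvious concern, but carbachol resists that enzyme.

More important is the untested assumption that a molecule taken up by a cell will reside where it functions. Its location depends on that cell's transport machinery and condition. A chloroplast membrane protein, for example, can be imported in darkness but left in the organelle's fluid, probably because insertion needs a gradient built by light.

The indicator reports properly only from the cytosol. If it is moved on, she will see patchy cells, a fading baseline and small or shrinking responses, which she could misread as poor health or receptor desensitisation.

This is a real prospect, because cultured locust neurons rapidly compartmentalise and expel several standard AM indicators, although her particular dye needs testing. She should start with Cal-520 AM, which suits these cells, loading 8 µM for 90 minutes at 30 °C. Before interpreting amplitudes, she should apply the ionophore calcimycin at 5 µM to separate dishes early and late. A retained dye should respond strongly at both times.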